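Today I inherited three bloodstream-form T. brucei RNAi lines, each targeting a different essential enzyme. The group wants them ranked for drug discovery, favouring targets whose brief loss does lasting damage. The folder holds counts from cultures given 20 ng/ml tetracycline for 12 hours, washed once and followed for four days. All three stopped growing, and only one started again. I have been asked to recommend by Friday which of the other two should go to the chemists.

I cannot rank these until I know that knockdown ended. Although 20 ng/ml sounds modest, it may be ten times what arrest takes. Leftover drug could hold a sensitive clone down, and I would mistake that for a better target.

I will ask for time to repeat the pulses with doxycycline, minimised separately for each line. About 300 pg/ml is my first guess, since that can give complete arrest yet wash away sufficiently for regrowth. Dropping tetracycline to around 2 ng/ml is the alternative, but it is reputedly more erratic. That claim is unquantified, and both doses are borrowed from VSG RNAi, so my own replicates must decide.

Each line gets 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline in medium with tetracycline-free serum. I will take the smallest dose that always tracks the 1 µg/ml tetracycline growth curve.

Then I will redo the pulse, wash in 20 ml, and monitor mRNA and counts for four days. At washout I will plate tenfold dilutions, calculating cloning efficiency as −ln(fraction of empty wells) divided by cells per well. I can rank on efficiency relative to washed, uninduced controls, once reinduction confirms that survivors still respond.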